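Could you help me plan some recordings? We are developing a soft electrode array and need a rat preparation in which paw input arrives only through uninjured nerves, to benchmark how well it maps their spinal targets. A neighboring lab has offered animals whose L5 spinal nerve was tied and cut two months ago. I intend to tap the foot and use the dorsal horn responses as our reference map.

The two-month delay matters most. Severed L5 axons can circumvent the tie, conduct from the sciatic nerve at two weeks and reinnervate the foot by three or four, contaminating your reference. Take an initial map, then expose the ligature's underside under magnification. Look for white tissue and faint, translucent threads. Divide all of this regrowth and the stump where the first cut was made, and map again. Accept the second map as spared input only once sciatic pulses produce no L5 dorsal root response. Keep both maps, because recutting may also shift dorsal horn excitability.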